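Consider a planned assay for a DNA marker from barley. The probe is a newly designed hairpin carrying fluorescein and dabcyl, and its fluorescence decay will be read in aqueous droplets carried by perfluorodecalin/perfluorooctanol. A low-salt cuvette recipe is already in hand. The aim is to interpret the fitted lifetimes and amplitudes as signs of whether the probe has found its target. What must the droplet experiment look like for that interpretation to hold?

Begin with the signal. A decay reflects the dye's surroundings and its distance from the quencher, so anything that alters either can enter the fit.

Next, droplets supply surroundings that a cuvette lacks. For one fluorescein/dabcyl hairpin in this carrier, low salt distorts the droplet decay while leaving the cuvette decay unchanged. Cuvette tests therefore cannot clear a low-salt recipe.

Finally, 150 mM NaCl removes that distortion, and merging streams dilute one another. It follows that you should start with 1 µM probe and supply 25 mM Tris at pH 7.5, 150 mM NaCl and 0.2 mM MgCl2 at every aqueous inlet. Confirm that the target still binds.

Is this sure to work? You can rely on it for that hairpin, but its extension to the barley sequence isn't established. Divide one equilibrated sample of folded probe between cuvette and droplets, and measure both on one instrument. Differences in lifetimes or amplitudes beyond repeat scatter reveal a format effect. Begin at 150 mM, and proceed to the barley samples when the decays agree.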